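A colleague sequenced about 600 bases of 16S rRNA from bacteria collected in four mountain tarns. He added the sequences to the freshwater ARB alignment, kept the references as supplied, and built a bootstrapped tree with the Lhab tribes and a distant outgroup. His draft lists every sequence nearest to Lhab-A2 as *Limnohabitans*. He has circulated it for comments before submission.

The genus claim is premature. Lhab-A2 appears to contain *Polaromonas* relatives too, and both lineages can live in tarns. His tree omits the genera that would expose this, while bootstrapping merely reuses any errors in the supplied alignment.

He should add near-full-length sequences from cultured *Limnohabitans*, *Polaromonas*, *Rhodoferax*, *Curvibacter* and the remaining neighbours, remove all gaps, and realign references and queries together. He should then compare trees from untrimmed sequences and from his 600-base region. Only placements supported in both justify a genus. The others should be reported as Comamonadaceae with their tribe label.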